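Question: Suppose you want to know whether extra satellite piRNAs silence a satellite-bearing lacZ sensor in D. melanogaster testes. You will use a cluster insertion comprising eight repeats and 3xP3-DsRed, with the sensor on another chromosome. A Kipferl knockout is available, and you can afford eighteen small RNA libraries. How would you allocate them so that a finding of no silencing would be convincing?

Model answer: The insertion carries a strong euchromatic promoter into a heterochromatic source of small RNAs. In that arrangement, transcripts may be produced or trafficked abnormally, and counting the resulting RNAs cannot establish that they function. Replication reduces noise but reproduces any defect built into the allele.

Spending every library on the DsRed line and its parent could therefore give a very precise increase in reads, an unchanged sensor and a false conclusion that these piRNAs cannot silence. This is a risk and not a certainty, since marker interference is documented for only one construct and its mechanism has not been tested.

The allocation must allow for a marker masking the effect of RNAs that are demonstrably overexpressed. First derive a marker-free allele, using Cre if loxP sites permit, or else editing or rebuilding. Remove any Cre source and confirm the structure by PCR. Assign three testis libraries each to parental, marked, marker-free and marker-free empty insertion males, all carrying the sensor in a matched background. The empty insertion controls for disturbance of the host cluster. Judge silencing from the marker-free repeat allele, limiting any negative conclusion to the dose achieved.

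Use the remaining six libraries on Kipferl knockouts and matched controls, again with the sensor, to try raising the RNAs from their native locus. The knockout affects other repeats and cannot stand alone. It corroborates the insertion only if these libraries confirm that the relevant small RNAs rise in testes.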